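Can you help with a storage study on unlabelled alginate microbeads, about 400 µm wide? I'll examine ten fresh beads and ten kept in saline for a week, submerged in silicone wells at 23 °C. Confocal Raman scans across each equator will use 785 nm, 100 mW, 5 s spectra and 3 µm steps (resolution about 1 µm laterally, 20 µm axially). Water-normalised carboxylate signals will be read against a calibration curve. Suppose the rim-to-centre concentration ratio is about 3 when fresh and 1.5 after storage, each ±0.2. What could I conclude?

Confocal Raman samples a small volume at each position, and dividing the carboxylate signal by the water signal cancels most variation in laser power and collection efficiency. Calibration then converts that ratio to local alginate concentration.

Wavelength affects resolution and background, but both groups are measured at the same 785 nm, where fluorescence and heating in submerged alginate are low. Your 3 µm steps are fine for a 400 µm bead, and at the equator the surface curves by less than 1 µm across the 20 µm focal depth. Another wavelength might slightly sharpen the edge, but this choice cannot plausibly produce a twofold difference between groups.

You could conclude that a week in saline makes the alginate distribution substantially more uniform, with the rim still somewhat enriched. The fall from 3 to 1.5 is well beyond the ±0.2 spread. It is consistent with sodium displacing crosslinking ions, allowing the dense rim to swell or its chains to redistribute or escape. Your absolute concentration profiles and bead diameters will help distinguish swelling from polymer loss.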